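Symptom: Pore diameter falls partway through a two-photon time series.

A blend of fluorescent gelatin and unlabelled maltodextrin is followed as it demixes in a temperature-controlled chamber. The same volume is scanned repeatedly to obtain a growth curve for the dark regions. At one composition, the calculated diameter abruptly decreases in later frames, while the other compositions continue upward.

A distance transform measures to the nearest labelled voxel, whether it belongs to a wall or to a gelatin droplet trapped during coarsening. One correctly segmented droplet near a pore's centre can therefore halve its reading. Look for droplets where the curve falls. In copies of all masks, assign gelatin components fully enclosed by pore in 3D to the pore phase, then recompute. Restored growth points to droplets as the cause. Support for this repair is mainly geometric, so verify several frames manually, measuring between walls straight through any droplets.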